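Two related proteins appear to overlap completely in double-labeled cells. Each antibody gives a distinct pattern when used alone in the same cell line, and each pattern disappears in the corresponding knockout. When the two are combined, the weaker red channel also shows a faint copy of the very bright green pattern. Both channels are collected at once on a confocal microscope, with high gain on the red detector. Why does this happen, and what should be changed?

This is almost certainly bleed-through. The bright green dye's emission tail reaches the red detector, where high gain turns it into a copy of the green image. The knockouts validate the antibodies but cannot test channel separation.

- Scan sequentially, with only the matching laser on for each channel.
- Dilute the green antibody, lower the red gain and move the red detection window to longer wavelengths.
- If needed, move the weaker target to a far-red dye such as Alexa Fluor 647.

To confirm, switch off the laser exciting the green dye, and the copy should vanish. If it persists, check whether the red secondary binds the wrong primary, and use highly cross-adsorbed secondaries. Image single-labeled samples at your final settings before measuring overlap.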